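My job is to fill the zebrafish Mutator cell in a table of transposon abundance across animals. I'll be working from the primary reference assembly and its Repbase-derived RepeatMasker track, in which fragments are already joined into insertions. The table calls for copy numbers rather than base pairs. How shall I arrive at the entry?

Counting a broken element twice would be the usual fear, but the joining takes care of that.

What remains is that the track's identifications are second-hand. Software that transfers a name from reference to match never asks whether the name was deserved, so a single bad assignment grows as large as the family it describes. For me, a handful of consensuses determine the whole cell. Repbase's zebrafish Mutator entries are known to lack transposase support, so simply filtering on the name could have me publishing thousands of copies that I can't defend.

I must treat the labels as fallible and check the catalytic domain first. I'll pull the consensuses from the release behind the track, translate six frames, and compare them with trusted Mutator, hAT and P proteins, excluding the entries themselves. A family passes if its three DDE residues and conserved blocks align with Mutator's. A tBLASTn search of the assembly will supply any missed candidates for the same test. If nothing passes, I'll enter "none confirmed" and put the track's number in a note.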